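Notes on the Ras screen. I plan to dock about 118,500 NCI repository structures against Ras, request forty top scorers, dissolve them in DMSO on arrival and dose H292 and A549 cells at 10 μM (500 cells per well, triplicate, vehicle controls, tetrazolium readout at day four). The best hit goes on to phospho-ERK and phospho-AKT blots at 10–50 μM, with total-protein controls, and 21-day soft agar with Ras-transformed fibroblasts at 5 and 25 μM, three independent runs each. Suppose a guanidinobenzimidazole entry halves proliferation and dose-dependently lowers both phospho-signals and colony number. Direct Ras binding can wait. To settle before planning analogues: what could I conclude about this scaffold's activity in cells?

Let's start with the vial, because we dock a drawing but dose a powder, and nothing here checks that they match. NCI samples are donated materials, often decades old, and their identity and purity aren't guaranteed. Guanidinobenzimidazoles offer several reactive nitrogens, so condensation chemistry can give isomers, cyclised products or multiple adducts. They can also bind metals carried over from synthesis. Dissolving the powder promptly in DMSO does nothing about these, and delivers them all to our cells.

How much would it take? At a nominal 10 μM, a 5% impurity supplies roughly 0.5 μM, enough for a reasonably potent compound, and at 50 μM it supplies 2.5 μM. A misassigned main component needs no unusual potency. Both are realistic for repository material, and choosing the best of forty favours vials containing something active. Our blots and soft agar draw on the same sample, so a contaminant would give equally reproducible, dose-dependent results.

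Next we have the solvent and readouts. Matched vehicle controls cover DMSO. A lipophilic base could disturb mitochondria and lower tetrazolium reduction without lowering cell number, but fewer colonies would argue against a purely dye-related artefact. General toxicity could still reduce both phospho-signals, so we should blot early, before cells deteriorate.

We could therefore conclude that this sample inhibits growth and lowers ERK and AKT phosphorylation. We couldn't yet assign that activity to the listed scaffold, and analogues built around the drawing could all be inactive. Ras binding can wait, but first we need LC-MS and NMR on the powder, LC-MS on the dosing stock, and matching potency from independently synthesised, characterised compound. If the sample is a mixture or the fresh compound fails, we fractionate it, follow the activity and design analogues around the structure we actually find.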